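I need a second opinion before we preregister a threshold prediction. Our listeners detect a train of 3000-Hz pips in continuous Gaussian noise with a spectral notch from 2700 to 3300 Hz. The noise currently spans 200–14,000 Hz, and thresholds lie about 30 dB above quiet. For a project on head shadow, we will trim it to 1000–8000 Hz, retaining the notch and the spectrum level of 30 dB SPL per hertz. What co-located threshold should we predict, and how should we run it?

A rushed forecast might add a few decibels for packing the masker into a smaller range. That would be wrong here because you are holding spectrum level constant, so the power beside the notch stays the same. Predict essentially unchanged co-located thresholds, about 30 dB above quiet.

Much larger rises can occur when a few randomly changing tones are confined to about three octaves around a signal, which then stops standing out from them. Your masker is continuous Gaussian noise. It offers no competing tone bursts to mistake for the pips, so the standard power-spectrum model applies.

1. Write the prediction as threshold = 10 log10(noise power passed by the auditory filter) + K, where K is the listener's detection constant in decibels. The filter at 3000 Hz is roughly 350 Hz wide, and nearly all the noise it passes comes from near the notch edges. Removing noise below 1000 Hz and above 8000 Hz barely changes that power.

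2. Generate the trimmed noise with automatic level normalization switched off. Its occupied width falls from 13,200 to 6400 Hz, so its overall level should drop by 10 log10(13,200/6400), or about 3 dB.

3. Record at the listener's position and verify the spectrum level, notch edges and notch depth.

4. Keep your current starting levels, step sizes and limits. Collect the usual repeated tracks in quiet and with co-located and separated maskers, balancing their order.

5. Subtract separated from co-located threshold for each listener to obtain spatial release, noting any separated threshold that approaches quiet.

Use your laboratory's retest variation as the tolerance in the preregistration. If co-located thresholds come out consistently about 3 dB high, check whether the software restored the original overall level.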